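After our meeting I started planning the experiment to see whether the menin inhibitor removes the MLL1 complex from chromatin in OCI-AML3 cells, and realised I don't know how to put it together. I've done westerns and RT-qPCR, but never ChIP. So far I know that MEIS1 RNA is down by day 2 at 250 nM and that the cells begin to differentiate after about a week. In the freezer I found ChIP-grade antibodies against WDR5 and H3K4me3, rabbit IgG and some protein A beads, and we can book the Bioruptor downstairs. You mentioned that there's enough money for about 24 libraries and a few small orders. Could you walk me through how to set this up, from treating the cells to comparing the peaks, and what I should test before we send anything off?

Order ChIP-validated antibodies against the MLL1 N-terminus and menin. WDR5 is shared with other SET1/MLL complexes, so it could stay put while MLL1 leaves.

Treat three independent cultures with DMSO or 250 nM inhibitor for 48 hours, before differentiation. Fix 10 million cells per IP with 2 mM DSG for 30 minutes, then 1% formaldehyde for ten, and quench with glycine. Sonicate to 200 to 500 bp, save input, and incubate overnight with 5 µg antibody. Capture on protein A, wash, reverse crosslinks and purify.

Before sequencing, check shearing on a gel and look for at least fivefold qPCR enrichment at MEIS1 over a gene desert, with IgG flat. Practise with H3K4me3.

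Sequence MLL1, menin, H3K4me3 and input from all six samples. Call peaks with MACS2 and compare in DiffBind using background normalisation, expecting MLL1 loss at selected targets.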